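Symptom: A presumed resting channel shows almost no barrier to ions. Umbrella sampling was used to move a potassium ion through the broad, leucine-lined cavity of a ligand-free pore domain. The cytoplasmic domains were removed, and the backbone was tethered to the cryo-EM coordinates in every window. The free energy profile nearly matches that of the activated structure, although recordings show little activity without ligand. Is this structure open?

Most people first add windows or lengthen them, but that only refines the profile of the tethered shape. A hydrophobic cavity can block ions by losing water, which may require the inner helices to approach and rotate. Tethers prevent this even when side chains are free.

Rebuild the windows for both structures. Equilibrate for about 50 ns with restraints so the cavity fills, then remove every protein position restraint and run at least 200 ns without voltage or ion bias. Continue until cavity water count, cross-pore Cα distances, side-chain orientations and hinge hydrogen bonds level off. Seed new windows from these coordinates and leave the protein free.

Trust any narrowing only if it is modest, repeats across runs, preserves the assembly and is absent from the activated control. Exclude invading lipids as its cause. Before calling the pore non-conducting, confirm in unrestrained runs under voltage that both hydration and current fall well below the control. Report deposited and relaxed results separately, since relaxation does not prove that you have found the physiological closed state.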